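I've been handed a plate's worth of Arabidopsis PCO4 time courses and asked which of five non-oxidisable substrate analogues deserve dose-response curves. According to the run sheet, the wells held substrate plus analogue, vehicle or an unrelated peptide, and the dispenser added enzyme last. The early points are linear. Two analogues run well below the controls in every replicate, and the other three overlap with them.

My worry with unreactive mimics is that PCO4 can speed up several-fold after sitting with them before substrate arrives, which can disguise an inhibitor as an activator. Here the enzyme went in last, so it met both peptides at once and had no such wait. I can read these data as usual. I'll divide each initial rate by the vehicle rate, check that the two decreases exceed control scatter, and send those analogues for dose-response under the same protocol. I'll report no detectable inhibition for the others, which leaves their binding open.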